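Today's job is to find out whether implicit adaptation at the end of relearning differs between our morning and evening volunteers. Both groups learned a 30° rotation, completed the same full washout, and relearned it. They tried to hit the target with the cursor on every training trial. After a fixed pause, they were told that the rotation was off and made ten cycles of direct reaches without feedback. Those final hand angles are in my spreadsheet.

A rushed verdict could wrongly dismiss these angles as contaminated by remembered aiming. That worry applies when people alternate between using a strategy and dropping it for scattered probes, particularly early in relearning, when extra aiming can masquerade as implicit savings. These volunteers never alternated. They were measured in one separate block, knowing the rotation had ended. Washout and pauses were also equal across groups. I will average each person's aftereffect, run the ordinary two-sided group comparison, and read it as a comparison of implicit adaptation.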